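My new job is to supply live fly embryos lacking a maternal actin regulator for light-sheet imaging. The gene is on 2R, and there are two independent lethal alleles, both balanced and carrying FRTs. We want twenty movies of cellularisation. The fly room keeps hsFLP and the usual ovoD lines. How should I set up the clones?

The convenient route would make one off-the-shelf chromosome the mother's only source of an essential gene. That chromosome was chosen for blocking egg production, which says nothing about what else it has lost. Deficiencies in a standard background tend to be read as failures of the thing being tested. I think of host-directed dengue drugs: one can look useless in the customary mice, possibly just because those animals cannot respond to interferon.

If the ovoD chromosome is defective for my gene, the mothers will die, and I might write off the alleles. There is a precedent on this arm. The common 2R ovoD chromosome is lethal over grainyhead (grh), probably because the transgene landed in it. For my gene, that only justifies a check.

I'll cross both alleles to the stock without heat shock. If non-balancer adults approach a third, I'll use ovoD. If both crosses lack them, I'll follow the grh solution, inducing clones over a matching FRT ubi-GFP chromosome, mating to non-GFP males and hand-picking dark embryos before mounting. If I later genotype with ftz-lacZ, which can go undetected without maternal grh, I'll confirm that half stain before trusting a blank.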